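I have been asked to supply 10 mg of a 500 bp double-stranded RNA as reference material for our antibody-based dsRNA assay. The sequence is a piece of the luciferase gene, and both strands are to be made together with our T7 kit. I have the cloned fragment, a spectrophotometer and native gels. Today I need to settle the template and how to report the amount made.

A hasty batch would be small, and its absorbance would count unpaired RNA as product. Putting inward-facing promoters around one fragment gives several times less duplex in vitro, probably because opposing polymerases obstruct each other.

I will instead point two T7 promoters away from each other across about 225 bp of spacer, each reading its own luciferase copy. Both copies must have sense on the top strand, or I will make one strand twice. Three terminators go beyond each copy, oriented to stop its polymerase.

After cutting the backbone, I will incubate 250 fmol per 20 µL for two hours at 37°C, digest with DNase and RNase T1, and purify. Terminators should leave fewer apparent multimers than run-off transcription, which matters in a standard, but only once their single-stranded tails are trimmed.

I will report micrograms as A260 × 46.5 × dilution factor × millilitres, alongside the full-length fraction from a native gel. The evidence for this layout covers few sequences, so my own pilot will set the batch volume.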